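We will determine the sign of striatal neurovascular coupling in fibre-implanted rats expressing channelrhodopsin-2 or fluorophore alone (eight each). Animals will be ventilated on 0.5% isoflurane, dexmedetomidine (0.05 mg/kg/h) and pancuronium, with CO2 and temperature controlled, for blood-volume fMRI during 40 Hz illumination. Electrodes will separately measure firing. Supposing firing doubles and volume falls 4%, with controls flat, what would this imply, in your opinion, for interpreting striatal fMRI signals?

Let's put the sizes side by side. If volume scales roughly with diameter squared, a 4% fall means about 2% average narrowing, or more if confined to arterioles. That is physiologically modest, and opposite to the dilation we would expect from doubled firing.

Could the light mislead us? Heating can shift MRI signals, but the flat fluorophore controls exclude an effect this large. Channelrhodopsin closes in roughly 10–20 ms against a 25 ms cycle, so cells may miss pulses, but our measured doubling argues against net silencing under matched conditions.

Could sedation reverse the sign? Isoflurane dilates vessels and dexmedetomidine tends to constrict them, so amplitude may well change. However, exhausted dilatory reserve would mainly flatten the response, and reversal would require selectively suppressing dilation or favouring constriction. This light regimen generally preserves positive cortical responses, and CO2 is controlled, so sedation is an unlikely sole cause, although extending the result to awake animals needs an awake measurement.

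We would conclude that, under these conditions, increased striatal firing is accompanied by net vasoconstriction, plausibly through vasoactive transmitters released by the driven circuit. A negative striatal haemodynamic response therefore cannot be assumed to mean reduced activity. This does not make every striatal response inverted, since other inputs may couple differently.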